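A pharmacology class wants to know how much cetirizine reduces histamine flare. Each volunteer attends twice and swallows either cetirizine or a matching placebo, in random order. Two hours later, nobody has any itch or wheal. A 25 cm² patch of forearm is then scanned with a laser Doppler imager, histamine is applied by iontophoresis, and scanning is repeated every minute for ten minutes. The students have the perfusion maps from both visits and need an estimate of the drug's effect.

The right calculation follows from what can raise perfusion after the baseline scan.

1. Resting pixels scatter around a mean m with standard deviation s. Set each site's threshold at T = m + 2s, which few resting pixels will exceed.
2. Local vasodilation lifts a connected patch above T. If that patch contains n pixels, each of area a, the flare area is A = n × a.
3. Any local stimulus can contribute to A. An intradermal pretreatment does so even without itch or wheal. Expect about 3 cm² from 100 µl of saline, and roughly double if it contains 1 mg furosemide.
4. With an injected pretreatment, the difference between challenged sites therefore includes the difference between the injections themselves. You would measure each injection alone and calculate (drug with challenge − control with challenge) − (drug alone − control alone), remembering that overlapping areas need not add linearly.
5. These volunteers swallowed their pretreatment. No needle or fluid entered the patch, and any steady effect of the tablet on skin perfusion is already in the baseline, which was recorded after dosing. There is no injection flare for the second bracket to remove.
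6. The expression reduces to the ordinary paired difference, D = A after cetirizine − A after placebo.

Go ahead with that comparison. Calculate D for each volunteer at each minute and plot its time course. For a single summary, average each person's ten differences. Report the group mean with a 95% confidence interval of mean ± t × SD/√N, where SD describes those personal averages, N is the number of volunteers and t has N − 1 degrees of freedom. A negative value indicates suppression.

The injection figures in step 3 rest on little evidence, and laboratories report mixed results. Check them at unchallenged sites if the class ever switches to intradermal dosing.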